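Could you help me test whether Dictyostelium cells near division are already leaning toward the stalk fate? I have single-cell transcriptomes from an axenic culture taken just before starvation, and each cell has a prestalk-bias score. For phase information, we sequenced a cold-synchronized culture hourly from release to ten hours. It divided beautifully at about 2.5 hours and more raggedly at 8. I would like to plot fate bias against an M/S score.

The direction of your plot depends on which samples define M/S, so settle that first. Use the hours leading into the ragged division, roughly 5–7, against hour 3. Your beautiful division shows little of the M/S program of undisturbed cells, and growth genes are peaking as it finishes. Since M/S transcripts precede division, comparing 2–4 with 6–8 hours could link stalk bias to the opposite phase.

These timings are thinly supported, so confirm them in your data. Cluster the single cells, take markers with AUC above 0.8, and identify the cytokinesis and translation clusters. Group the time-varying bulk genes by peak hour and run hypergeometric tests against each marker set, using genes detected in both experiments as background. Move the windows if the overlaps require it.

Next, leaving out hours 0–2, select genes that peak within the M/S window and are significantly above the reference. Remove any shared with your fate score, average their standardized expression in each cell, and draw the plot. Interpret high values as probably spanning late G2 through S.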